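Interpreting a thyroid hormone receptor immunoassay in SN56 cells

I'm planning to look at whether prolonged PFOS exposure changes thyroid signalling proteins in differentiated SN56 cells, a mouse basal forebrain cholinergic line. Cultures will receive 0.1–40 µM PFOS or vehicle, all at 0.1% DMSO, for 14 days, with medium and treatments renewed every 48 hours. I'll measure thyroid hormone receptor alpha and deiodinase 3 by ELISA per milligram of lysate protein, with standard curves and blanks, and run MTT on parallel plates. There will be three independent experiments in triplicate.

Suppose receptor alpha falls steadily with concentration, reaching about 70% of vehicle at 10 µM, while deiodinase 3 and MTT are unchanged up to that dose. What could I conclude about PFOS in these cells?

Let's start with what an ELISA assumes. It works best on soluble protein in a matrix resembling its standards, whereas we have a nuclear receptor in lysate from cells exposed to a surfactant. We need lysis that extracts nuclear protein, but incomplete extraction would only create this trend if PFOS changed the fraction recovered. Could carried-over PFOS disturb antibody binding? At 10 µM it is far below micelle-forming concentrations, and removing medium and diluting lysate should leave little to interfere. Unchanged deiodinase 3 also argues against general assay suppression, so a 30% artefact seems unlikely.

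Next we have two weeks in DMSO. It could shift the cells' baseline, but 0.1% is usually well tolerated and every well receives the same amount. A constant solvent concentration cannot by itself produce a decline that follows PFOS dose.

Finally, could we simply have fewer cells? We are measuring per milligram of protein, MTT is unchanged, and deiodinase 3 holds steady. MTT is an imperfect cell count, but together these make cell loss a poor explanation.

So we can conclude that 14 days of PFOS lowers thyroid hormone receptor alpha protein in these cells in a concentration-dependent way, by about 30% at 10 µM, without detectable loss of viability or change in deiodinase 3 abundance. To go further and claim weaker thyroid signalling, we would need to measure a response to T3, such as induction of a target gene.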